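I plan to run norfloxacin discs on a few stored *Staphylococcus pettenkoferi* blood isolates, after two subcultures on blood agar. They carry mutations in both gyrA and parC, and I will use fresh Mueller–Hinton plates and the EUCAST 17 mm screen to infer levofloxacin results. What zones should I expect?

Your prediction would rest on a number drawn from a wider group, and such numbers mislead when one member's baseline differs. Stiffness estimates from cast gelatin-based gels, for instance, run far too high for gels printed in a particle bath, probably because the prints contain extra pores.

Your species normally gives about 36 mm, so it has a long way to fall before reaching 17. Most resistant isolates do fail the screen, but some give 22–25 mm, probably because of that head start, and would be cleared wrongly.

Don't let a pass overrule the mutations. Any passing zone well below 36 mm needs a levofloxacin minimum inhibitory concentration, and with these genotypes I would measure it on every isolate. Report anything above 1 mg/L as resistant.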